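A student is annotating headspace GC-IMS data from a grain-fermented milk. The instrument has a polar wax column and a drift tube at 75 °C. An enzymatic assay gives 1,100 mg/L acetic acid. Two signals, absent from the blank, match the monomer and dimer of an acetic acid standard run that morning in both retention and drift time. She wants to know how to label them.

A signal's coordinates come from column retention and ion mobility, so an impostor must share both. On 5%-phenyl columns, ethyl acetate and diacetyl can do so while acetic acid goes unseen, even around 700 mg/L. Laboratories differ on this, so users of those columns should check all three standards and a comparable low-yeast sample containing at least as much acid.

This column, however, is wax, which retains the acid far longer than either aroma compound. Neither can therefore share its position. She should label the signals acetic acid monomer and dimer, as usual.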